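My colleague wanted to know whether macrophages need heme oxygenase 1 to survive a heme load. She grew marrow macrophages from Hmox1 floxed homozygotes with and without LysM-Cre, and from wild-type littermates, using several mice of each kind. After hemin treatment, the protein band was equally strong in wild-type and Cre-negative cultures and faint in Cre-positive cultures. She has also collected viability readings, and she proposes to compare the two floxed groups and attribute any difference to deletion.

Her proposed comparison is sound. The question a reviewer should ask of any floxed control is whether it still expresses the gene normally. A loxP site or cassette sometimes interferes with splicing or transcription, so that the control is deficient too and the effect of deletion looks small or absent. The Atf4 allele MGI:4360510 is a reported case, though on narrow evidence. Its cassette interrupts the splice donor after exon 1, and homozygotes behave as nulls in the absence of Cre. This is why an unproven line deserves junction sequencing and a comparison with wild types under inducing conditions.

Here, the hemin-treated Cre-negative cells made as much protein as the wild-type cells. The allele therefore works in the relevant cell type, under the very stimulus being studied. The faint Cre-positive band shows that deletion works as well. Further sequencing or validation crosses are unnecessary, and she can finish in the ordinary way.

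1. She should subtract the appropriate cell-free blank from each viability reading, including hemin in the blanks for treated wells because it is colored.
2. She should average replicate wells within each mouse and treatment, since the donor animal is the experimental unit.
3. She should divide each mouse's hemin value by its vehicle value to obtain relative viability.
4. She should compare those values between Cre-positive and Cre-negative homozygotes, accounting for culture day, and report the difference with a confidence interval.
5. She should show the blot beside the viability plot, with the wild-type lanes included.

Lower viability in the Cre-positive group would support a protective role for the enzyme in these macrophages. If the groups are similar, she should interpret that in light of the interval's width and the residual protein, because deficient controls have been excluded.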